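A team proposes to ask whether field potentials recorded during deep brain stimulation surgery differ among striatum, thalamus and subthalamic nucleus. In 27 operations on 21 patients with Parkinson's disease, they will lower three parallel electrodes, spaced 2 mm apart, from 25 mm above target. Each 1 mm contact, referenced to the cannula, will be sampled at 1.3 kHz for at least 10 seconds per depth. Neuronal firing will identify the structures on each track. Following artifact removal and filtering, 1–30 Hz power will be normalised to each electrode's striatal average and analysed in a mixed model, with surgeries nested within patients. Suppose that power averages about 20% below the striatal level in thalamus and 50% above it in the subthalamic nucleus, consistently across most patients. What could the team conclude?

With contacts 2 mm apart and a shared reference, your three tracks will certainly have some signal in common, because low-frequency fields spread over millimetres. Your comparison, though, is between structures met at different depths, over a path of about 25 mm. Even if the tracks were perfect copies, you would lose only the extra information from having three, and would still have 21 patients showing a mostly consistent pattern. Spread between neighbouring structures would generally blur their differences. Simultaneous tracks should be averaged or modelled as correlated, but their redundancy cannot create this result.

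I would also consider that the structures are always met in the same order, so elapsed time, tissue disturbance or geometry relative to the cannula could change power with depth. A steady drift would produce a steady trend, however, whereas you have a fall in thalamus followed by a rise in the subthalamic nucleus. An artifact would have to reverse direction at about the boundary independently identified by neuronal firing, and do so across most patients, which is unlikely. Normalising each electrode to its own striatal average also removes fixed differences in gain.

Provided the mixed model's intervals support the contrasts, you can conclude that 1–30 Hz field potential power differs among these structures in patients with Parkinson's disease during surgery. It is highest in the subthalamic nucleus, intermediate in striatum and lowest in thalamus, with subthalamic power about 1.9 times thalamic power. That makes it a plausible aid to localisation, although accuracy on individual tracks would need its own assessment. The finding describes power recorded in each structure, and does not establish that all of it is generated there, that the excess is specifically beta activity, or that Parkinson's disease causes it.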